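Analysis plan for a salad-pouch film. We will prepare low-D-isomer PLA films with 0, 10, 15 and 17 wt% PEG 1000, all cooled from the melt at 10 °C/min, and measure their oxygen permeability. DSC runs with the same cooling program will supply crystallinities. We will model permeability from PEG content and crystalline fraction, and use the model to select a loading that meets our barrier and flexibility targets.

The crystallinity input will use a crystal form determined for each formulation. Neat PLA forms a little α′ under this program, whereas the 15 wt% blend forms α. That blend's low cooling peak, below 100 °C, and its pre-melting exotherm would conventionally be read as α′. Doing so would add about 30% to its crystallinity in relative terms and distort the barrier effect attributed to crystals.

Where cold crystallization is absent, we will provisionally treat all three blends as α on cooling, although at 10 and 17 wt% this is an extrapolation. Specimens withdrawn before reheating will be examined by X-ray diffraction at room temperature. Their (110)/(200) and (203) positions will be judged against neat PLA standards crystallized at 85 °C (α′) and 140 °C (α).

Heat will be integrated from the melt to T (°C), relative to the extrapolated melt baseline, and normalized to PLA mass. The divisor will be C + 0.74T − 0.0011T² J/g, with C equal to 45.7 for α and 20.9 for α′. Reheating gains will be assigned separately and excluded from the model.

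Unresolved patterns will enter as upper and lower limits, and we will select a loading that meets the targets at both.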